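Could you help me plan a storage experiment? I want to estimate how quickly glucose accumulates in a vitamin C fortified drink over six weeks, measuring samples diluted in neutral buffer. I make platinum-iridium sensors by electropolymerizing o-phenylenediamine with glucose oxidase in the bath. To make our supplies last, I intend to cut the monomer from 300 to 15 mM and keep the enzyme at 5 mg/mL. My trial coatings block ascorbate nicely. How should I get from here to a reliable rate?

Make your saving on the enzyme, and leave the monomer at 300 mM for now. In concentrated monomer, 1 mg/mL enzyme can work as well as 5 mg/mL. Your proposed dilution could lose most of the active enzyme in the film, even though the bath has more enzyme per monomer. Your trial coatings would not show this, because an almost inactive film can still block ascorbate. As vitamin C decays during storage, its shrinking contribution to a weak signal could hide the glucose increase.

Here is the order I would work in.

First, measure ascorbate on the bare wires. Coat several per recipe at +0.7 V versus saturated calomel for 15 minutes, using 300 mM monomer with each enzyme level. Include a set made in distilled water without added electrolyte, which may lower interference, although sealing takes minutes.

Second, if you still need to save monomer, step down through, say, 150 and 75 mM alongside undiluted controls. No safe minimum is known. Published findings disagree, and the trend may reverse in flow injection, so let your own glucose measurements decide.

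Third, take each glucose calibration close to its plateau and fit J = Jmax/(1 + KM/[glucose]). The initial slope is roughly Jmax/KM. A fall in Jmax suggests enzyme loss, while a rise in KM suggests poorer access. Divide that slope by the same sensor's peroxide slope to rule out a detection fault. Around 2% is healthy.

Fourth, check that the coated wire passes about 0.1–0.3% of its bare current at 1 mM ascorbate. The response is nonlinear, so also test the levels in your diluted drink. Adopt whichever recipe gives the least ascorbate current relative to glucose current there.

Finally, calibrate on every sampling day. Convert readings with [glucose] = KM × J/(Jmax − J), staying well below saturation, correct for dilution, and fit concentration against storage time.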